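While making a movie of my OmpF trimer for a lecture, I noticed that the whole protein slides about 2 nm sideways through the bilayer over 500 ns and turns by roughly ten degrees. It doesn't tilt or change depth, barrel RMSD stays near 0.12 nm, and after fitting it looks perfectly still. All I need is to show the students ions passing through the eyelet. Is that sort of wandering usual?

Yes, that's ordinary diffusion in a fluid bilayer. Moving 2 nm in 500 ns corresponds to roughly 2 µm²/s, reasonable for a membrane protein, and the small rotation is just as normal. For the movie:

1. Make the trimer whole, center it, and rewrap everything else around it.
2. Fit on the barrel backbones after wrapping, so the eyelets stay still.
3. Show one monomer cut away from the side, highlighting loop L3 and the arginines opposite.
4. Display only nearby ions, updating the selection every frame. Frames 20 to 100 ps apart, if you have them, let students follow a crossing.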